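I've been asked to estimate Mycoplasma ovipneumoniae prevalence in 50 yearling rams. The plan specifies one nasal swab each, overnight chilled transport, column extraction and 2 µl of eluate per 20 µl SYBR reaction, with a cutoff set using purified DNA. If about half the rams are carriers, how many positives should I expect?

The cutoff comes from pure material, while the samples start out filthy. Contaminants that outlast a cleanup can mute a detector, so weak signals disappear. I remember that desalted immune peptides can give fewer mass spectrometry identifications, probably partly because lingering detergents suppress their ions.

My equivalent is whatever escapes the column from nasal mucus and cells. I should expect far fewer than 25 positives, perhaps only one or two, and the flock would look nearly clean.

Tenfold dilution can raise the nasal count severalfold, though that size rests on limited evidence and most carriers may still escape. I'll request nasopharyngeal swabs, for their greater target yield, lower background DNA and weaker inhibition. Then I'll run every extract neat and at 1:10, counting either well with the right melt peak.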